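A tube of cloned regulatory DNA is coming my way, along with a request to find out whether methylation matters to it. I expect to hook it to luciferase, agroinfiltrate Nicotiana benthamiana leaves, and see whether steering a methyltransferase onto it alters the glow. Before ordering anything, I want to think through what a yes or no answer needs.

What would I say if the glow stayed the same? I couldn't say no. In these leaves, a reporter that gains nothing noticeable from a methyltransferase can dim markedly when demethylation is targeted to it. Perhaps the plant supplies enough methylation already, or perhaps the fusion does too little. That behavior is known for one methylation-activated Arabidopsis element, so I'll treat my fragment's starting state as unknown.

Under either explanation, I need dCas9-TET1cd running beside the methyltransferase. I'll drive it from UBQ1, on the same construct as the guide and my element, 35S minimal promoter and luciferase. Guide choice can make or break the response, so the center and each end get their own construct.

I also need to tell catalysis from simple binding, which means dead TET1cd and dCas9 alone. A scrambled guide and methylation-independent LAP1 will cover nonspecific effects. After spraying luciferin, I'll read dimming confined to active, targeted TET1cd as methylation supporting activity.

Today's order is three guides, both enzymes and the four controls.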